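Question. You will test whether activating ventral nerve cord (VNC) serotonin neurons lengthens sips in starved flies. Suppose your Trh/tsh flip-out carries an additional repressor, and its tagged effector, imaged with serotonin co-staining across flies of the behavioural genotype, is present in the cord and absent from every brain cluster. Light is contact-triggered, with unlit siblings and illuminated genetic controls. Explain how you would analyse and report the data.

Model answer. Light alone might alter feeding, but the illuminated controls account for that.

The anatomical claim rests on a genetic label, and labels shared with other cells can lend their target a function that it lacks. The ordinary flip-out can retain lateral subesophageal brain neurons, apparently sugar-responsive by position, and posterior lateral protocerebral ones. Its longer sips must be assigned to those groups plus the VNC. That ambiguity requires effector in the brain, and this genotype verifiably has none.

I would therefore analyse as usual, treating each fly as a replicate and keeping sip duration separate from inter-sip intervals. I would give Cohen's d for roughly normal data, or otherwise Cliff's delta, with confidence intervals. Longer sips than in both controls would be reported as an effect of activating the VNC neurons.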